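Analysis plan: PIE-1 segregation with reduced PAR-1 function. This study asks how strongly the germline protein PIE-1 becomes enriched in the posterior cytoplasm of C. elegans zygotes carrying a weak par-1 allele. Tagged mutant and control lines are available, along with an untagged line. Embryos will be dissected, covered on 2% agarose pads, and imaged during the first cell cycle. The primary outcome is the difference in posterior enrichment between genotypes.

Eligibility depends on stage at coverslip contact. The maternal pronucleus must already have begun migrating toward the paternal one, and the zygote must not have passed nuclear envelope breakdown. We will mount directly after dissection, stage by transmitted light before viewing fluorescence, and log the delay. Younger or uncertain embryos of either genotype will be excluded, even if two pronuclei are visible. They cannot qualify by maturing on the slide.

This ensures that polarity is established inside the mother. Earlier compression may disturb weak mutants while sparing controls, so a shared mounting protocol could still produce differences that we would wrongly assign to genotype alone.

Enrichment will be measured in the midplane at nuclear envelope breakdown as (P − B)/(A − B). P and A are means in fixed posterior and anterior cytoplasmic windows, and B is the untagged background.

Support for the restriction is limited to one par-1 mutant, and its importance here is unknown. We will plot enrichment against mounting stage. A shift or excess spread among the earliest eligible mutants will trigger a later cutoff for both genotypes, confirmed in new embryos.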